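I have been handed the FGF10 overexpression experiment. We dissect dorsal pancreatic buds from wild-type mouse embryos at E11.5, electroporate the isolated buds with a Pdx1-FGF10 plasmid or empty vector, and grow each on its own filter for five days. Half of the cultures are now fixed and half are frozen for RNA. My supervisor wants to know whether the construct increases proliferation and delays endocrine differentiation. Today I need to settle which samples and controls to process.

Do I need any tissue besides pancreas? In a whole transgenic embryo I would, because FGF10 can apparently preserve early lung cells with faint Pdx1 activity, and every lobe would need checking. Here, though, the plasmid went into pancreatic buds that were already isolated. No lung received it or shared the medium, so the usual comparison is right. I will confirm expression by transgene-specific RT-PCR, stain for proliferation and endocrine markers, and compare against the empty-vector cultures, counting each bud as one replicate.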